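Seeing bacteria grow with a mutated biotin-synthesis enzyme, a hasty reader decides that the altered residue has no role in catalysis. It may be the central one. Cells require so little biotin that a barely functional enzyme, made in quantity, can keep them supplied.

The same reader might dismiss a cysteine as an attachment point for an iron-sulfur cluster because the enzyme still works without it. But rebuilding the cluster with plentiful iron and sulfur probably fills even a defective site.

Both modifications leave some capacity behind, and the conditions magnify it.

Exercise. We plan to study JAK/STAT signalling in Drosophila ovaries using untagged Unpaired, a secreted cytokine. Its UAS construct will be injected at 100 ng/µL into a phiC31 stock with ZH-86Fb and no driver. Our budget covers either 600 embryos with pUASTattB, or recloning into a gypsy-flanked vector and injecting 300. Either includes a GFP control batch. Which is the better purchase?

Solution. Doubling the embryos helps only if the undriven transgene lets its carriers live. An hsp70 promoter without Gal4 corresponds to the weakened enzymes, and a tissue's sensitivity to cytokine corresponds to the small biotin requirement. Unlike those cases, this one may produce no misleading measurement, only missing flies, so the precaution belongs in the construct.

The precedent comes from Wnts. Untagged Wg, Wnt2, Wnt4, Wnt6 and Wnt10 in pUASTattB can kill before adulthood, probably through promoter leak. Thousands of embryos may yield nothing, even with less DNA or lower temperatures, whereas gypsy insulation can give lines. Some labs succeed with standard Wg constructs, and the risk for Unpaired is an extrapolation. Recloning is the more prudent purchase, but test it: count larvae, pupae and fertile adults against GFP. If deaths specific to Unpaired appear, consider a less leaky promoter or a removable stop cassette before buying more injections.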